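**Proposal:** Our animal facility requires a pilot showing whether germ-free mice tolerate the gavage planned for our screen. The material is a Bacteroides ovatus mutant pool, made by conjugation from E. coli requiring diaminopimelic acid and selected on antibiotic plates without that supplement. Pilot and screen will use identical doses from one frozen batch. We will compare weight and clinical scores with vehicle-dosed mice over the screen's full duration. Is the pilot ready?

**Review:** A live helper goes into this preparation, and starvation may be all that removes it. Any cells that withstand such a step can multiply in an unoccupied host. Conjugation donors do sometimes reach germ-free mice this way, and the recipient may then be credited with changes that it never caused.

That mistake, however, requires a claim about which species did what. The facility is asking whether mice tolerate this batch at this dose, and the screen will use the same batch and dose. If E. coli is in the tubes, it is part of the material being assessed, and any harm it does properly counts in the answer.

Run the pilot as written, and report the weights and scores for animals given this batch of the library.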